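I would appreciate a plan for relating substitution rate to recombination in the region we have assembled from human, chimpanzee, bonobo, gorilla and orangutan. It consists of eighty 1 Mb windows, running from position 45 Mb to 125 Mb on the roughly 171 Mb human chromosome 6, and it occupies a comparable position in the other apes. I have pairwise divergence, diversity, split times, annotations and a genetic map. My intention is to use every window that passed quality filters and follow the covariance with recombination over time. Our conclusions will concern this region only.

Go ahead with all the windows that passed your filters. Pooling becomes misleading when it includes chromosome ends, whose high recombination and faster substitution can make a negative interior relationship look positive. Your windows stop about 45 Mb short of either tip and already lie within the middle half, so there are no ends to remove. Cutting the edges of your region would just cost data.

Start by plotting divergence along the region for each pair as a routine quality check, and confirm that gene positions and broad recombination patterns are comparable among the species.

Next, take each pair's covariance between divergence and recombination across the full set of windows, and plot it against split time. Halve the slope to estimate the covariance between substitution rate and recombination. Your choice of covariance is sound, because a correlation would also reflect the widening spread of divergence in older pairs.

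Use your diversity data to calculate the corresponding covariance within each living species. A change over time that greatly exceeds those values is unlikely to come from larger ancestral populations alone.

Then run the same analysis for exon density, where constraint should make the covariance increasingly negative. See whether adjusting for exon density or GC content removes the recombination trend.

Get confidence intervals by drawing blocks of neighboring windows with replacement, applying each draw to every pair. The four orangutan comparisons span one node and should not count as independent evidence.

Read the slope as it stands. A downward one means slower substitution at higher recombination, compatible with purifying selection. An upward one is compatible with gene conversion or positive selection. Mutation rate variation could contribute to either. Reports on the direction are mixed, so check that your own interval excludes zero before claiming one.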